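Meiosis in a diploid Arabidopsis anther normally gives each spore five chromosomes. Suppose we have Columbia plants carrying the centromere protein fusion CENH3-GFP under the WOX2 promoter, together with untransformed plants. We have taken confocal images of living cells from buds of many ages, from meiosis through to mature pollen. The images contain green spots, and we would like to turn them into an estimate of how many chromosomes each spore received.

Start with what produces a spot. Before pollen mitosis, the count is approximately:

Observed dots = labeled centromeres − dots lost to merging + autofluorescent dots.

Counting whichever cells look clearest assumes that all centromeres are labeled and that the last term is zero. Young cells break both assumptions. Meiocytes, tetrads and early microspores typically contain one green autofluorescent dot regardless of any transgene, and it persists until the mid-uninucleate stage. WOX2-driven labeling starts later still. A normal young spore therefore gives 0 − 0 + 1 = 1.

In old cells, the equation itself fails. Dots become doublets during the first pollen mitosis, after which vegetative labeling turns diffuse and generative and sperm nuclei condense.

That leaves the late uninucleate microspore. Its centromeres are labeled, its false dot is gone and its only nucleus is decondensed. The count reduces to chromosome number minus merging, so errors run downward. The procedure follows from this.

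1. Use the WOX2 construct in plants that keep native CENH3, which the C-terminal fusion cannot replace.
2. Locate the window by imaging diploid reporter and untransformed bud series identically. Require clear nuclear dots in the former and no dot in the latter. Outcomes differ among laboratories, so treat this as a test of whether the reasoning holds for your material. Repeat it for any other promoter or species.
3. Select enlarged, vacuolate cells with one nucleus and no doublets.
4. Section each nucleus completely in z, aiming for three replicates of at least 100 spores. Record oversized or very bright dots as likely mergers.
5. Compare full distributions with a normal diploid, in which roughly six spores in seven should show five dots.

Because merging only subtracts, extra dots support a gain, and counts at or slightly below the parent's somatic number suggest unreduced spores. A shortfall is ambiguous until meiosis II spreads and micronuclei in tetrads support a loss.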